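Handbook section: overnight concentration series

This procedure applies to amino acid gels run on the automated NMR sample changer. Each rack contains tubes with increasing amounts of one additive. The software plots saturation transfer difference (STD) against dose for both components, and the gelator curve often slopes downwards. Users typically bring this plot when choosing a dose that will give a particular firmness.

1. Do not fit a competition constant. Fibre capacity is not fixed, and a descending curve can accompany rising, steady or falling stiffness.
2. Hold total gelator constant throughout the rack, so dilution cannot mimic an additive effect.
3. Queue a fully relaxed proton spectrum with a coaxial standard for every tube after intensities stabilise. Compute solid fraction = 1 − visible/total concentration. This reveals whether gelator is actually leaving the fibres.
4. Submit wet samples at zero, middle and top doses for carbon-13 cross-polarisation magic angle spinning, which detects rigid material. Drying would create misleading solids. Include bulky and exchanging additives, since both can enter fibres.
5. Read the measurements together, because incorporation alone does not ensure reinforcement. Mark doses with broad additive carbon peaks, additive STD and increased solid gelator as possibly stiffer. Mark weak additive STD without carbon peaks as likely surface contact, and increased dissolved gelator as probably softer.
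6. Verify the chosen dose by rheology, because little is established about how these patterns vary with mixing ratio.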